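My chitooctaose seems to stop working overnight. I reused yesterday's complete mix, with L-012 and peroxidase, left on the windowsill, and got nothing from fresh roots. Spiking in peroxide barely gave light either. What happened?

Your detection mix has most likely gone off. Peroxide should give a strong signal without any help from the roots or chitooctaose, so that failed spike points to the L-012 or peroxidase. L-012 is light sensitive, and dilute peroxidase loses activity when left warm. The chitooctaose stock is probably fine.

Make a fresh mix, typically 20 µM L-012 and 10 to 20 µg/mL peroxidase, and test it without roots using about 10 µM freshly diluted peroxide, with the old mix alongside.

- If only the fresh mix lights up, discard the old one and carry on.
- If neither does, try another bottle of peroxide, check the reader's luminescence settings, and then replace the L-012 and peroxidase stocks one at a time.
- If the fresh mix works but roots still don't respond, try a new chitooctaose aliquot at 1 µM, with flg22 as a positive control. If both fail, suspect the roots, and rest cut pieces in water overnight before trying again.

In future, keep the three components as separate small aliquots at −20 °C, with the L-012 protected from light. Make the detection mix on the day in a foil-wrapped tube, and add the chitooctaose only as you start reading. Vortex its stock well after thawing, because it is poorly soluble and can settle out.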